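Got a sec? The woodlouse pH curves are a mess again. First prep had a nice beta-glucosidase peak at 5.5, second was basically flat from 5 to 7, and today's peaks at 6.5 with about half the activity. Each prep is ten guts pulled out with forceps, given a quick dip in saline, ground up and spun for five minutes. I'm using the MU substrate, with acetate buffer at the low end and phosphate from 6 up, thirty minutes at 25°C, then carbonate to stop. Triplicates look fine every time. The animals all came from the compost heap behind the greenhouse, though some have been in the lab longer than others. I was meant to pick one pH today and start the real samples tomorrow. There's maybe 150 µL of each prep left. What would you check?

I'd first suspect different mixtures of enzymes in each prep. Pulling guts can leave behind varying amounts of hepatopancreas, and a dip won't remove food and microbes, which change with time in the lab. The buffer switch at pH 6 could add a false step.

1. Today, run all three preps together in citrate-phosphate from pH 4.5 to 7.5 in half units, plus your old buffers at 5.5 and 6.5. Duplicates using 2 µL of prep each, pipetted from a dilution, need under 40 µL.
2. Include substrate and extract blanks, and spike MU into each prep to check quenching. Confirm that carbonate brings every buffer above pH 10.
3. Check two dilutions at 15 and 30 minutes, since substrate depletion or detector saturation can flatten a peak.

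If the curves now agree, the assay was probably responsible, so use their shared optimum. If they still differ, suspect the preps, and compare fresh hepatopancreas with hindgut from a few animals.

For the real samples, standardise the tissue, collecting all four hepatopancreas tubules, and the holding time and food where your design allows. If you must start tomorrow without a clear peak, use pH 6.0 in citrate-phosphate, run a subset at 5.5 and 6.5, and freeze spare aliquots. Put one pooled reference extract on every plate to track drift.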